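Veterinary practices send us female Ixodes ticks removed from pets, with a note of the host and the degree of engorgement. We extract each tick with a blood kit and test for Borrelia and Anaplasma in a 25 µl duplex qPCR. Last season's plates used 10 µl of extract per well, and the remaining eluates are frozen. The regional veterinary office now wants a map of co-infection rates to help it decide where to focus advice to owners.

Retest every extract negative for either target at a validated volume, normally 2 µl in duplicate, before mapping anything.

1. Include flat ticks. Ticks removed from hosts can inhibit qPCR without visible blood and despite kit purification.
2. Include single positives. One target can fail while the other amplifies, making a co-infection look like a single infection.
3. Choose 40–50 negative extracts spanning all hosts and feeding stages for validation. Only some extracts fail, so a handful proves little.
4. Spike both targets into the master mix at 10,000 copies each per reaction. Run each extract at 2, 5 and 10 µl beside a spike-only control. Experience varies between labs, and this checks whether our chemistry is affected.
5. Count complete failures per target as well as reading Cq, because surviving reactions usually look normal. Accept only a volume with no failures, going lower if needed. Zero among n gives an upper 95% limit of about 3/n.
6. Retest without spike, keep the earlier positives, and build the map from the updated calls. Do not use spike failure rates as correction factors, because selecting negatives enriches for inhibition.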